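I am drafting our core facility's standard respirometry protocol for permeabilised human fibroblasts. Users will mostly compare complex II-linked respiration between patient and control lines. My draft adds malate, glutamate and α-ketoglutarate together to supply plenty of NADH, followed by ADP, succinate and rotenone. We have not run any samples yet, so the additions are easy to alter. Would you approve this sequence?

I would remove α-ketoglutarate. Isolated mouse brain mitochondria started on it with malate lose around 40% or more of the succinate rate they reach after glutamate and malate. Rotenone does not prevent this, and a difference between groups can vanish from view.

Fibroblasts in your mixed cocktail may or may not respond as strongly, which you can see by running paired chambers with and without α-ketoglutarate. Omitting it costs almost nothing, however, so you need not wait.

Write the standard as glutamate/malate, ADP, succinate and rotenone, and offer α-ketoglutarate oxidation as a separate run.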